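A mass spectrometrist would naturally assume that shattering every peptide at the default collision energy treats them equally. Yet a peptide carrying more charges than basic residues can do best at about half that energy, probably because a loose proton makes it fragile. At the default, it looks hard to detect. A uniform setting can thus hide a handicap.

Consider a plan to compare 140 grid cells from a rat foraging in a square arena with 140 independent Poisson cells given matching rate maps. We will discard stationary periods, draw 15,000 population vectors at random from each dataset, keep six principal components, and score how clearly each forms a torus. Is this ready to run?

Two things of different origin pass through one setting, and whichever works best nearer that setting will gain an unearned lead. The datasets correspond to the peptides, and the sampling rule to the collision energy. Which dataset suffers has to be known from experience, and it is the recording. The plan would suggest that the brain makes a poorer torus than the model.

Recorded grid cells show their torus in the most active vectors and largely lose it in random ones, while plain Poisson cells do the opposite. High activity probably marks reliable oscillation peaks in the animal, and chance spikes in the model. So revise the plan to analyse both the 15,000 most active and 15,000 random vectors from each dataset. Add a simulation whose rates share an oscillation, which should respond like the recording. Repeat over about 20 simulations and draws, and report every dataset under both rules.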